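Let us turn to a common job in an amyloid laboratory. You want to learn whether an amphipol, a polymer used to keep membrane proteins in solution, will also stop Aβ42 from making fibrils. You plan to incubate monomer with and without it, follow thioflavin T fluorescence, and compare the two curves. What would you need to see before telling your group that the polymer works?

A sample containing amphipol can be dim and still hold fibrils. Aβ42 monomer with an eightfold mass excess of non-ionic amphipol barely lights up after a day at pH 9.0, yet electron microscopy shows fibrils in abundance. Whether that extends to neutral pH or other mixtures is not established.

Perhaps the dye is shut out, or perhaps there really is less fibril, since even a crowded grid can represent little peptide. Any claim of partial inhibition therefore needs a dye-free measure of aggregation. And when your polymer curve stays low, negatively stain both samples and inspect several fields before you say "fibril-free".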